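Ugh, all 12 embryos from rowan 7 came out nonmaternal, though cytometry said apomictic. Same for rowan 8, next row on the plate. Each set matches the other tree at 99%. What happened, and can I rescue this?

This is almost certainly a reciprocal swap, and yes, you can rescue it. A 99% match is what you'd expect from clonal embryos, in agreement with your cytometry. Cross-pollination wouldn't do it, because each embryo would still carry its own mother's contribution.

With adjacent rows, the likeliest slip is that the two embryo sets were loaded in each other's places, or their index rows were exchanged in the sample sheet. Alternatively, the two maternal leaf samples or the fruit bags were swapped. All give the same pattern, so find out which before relabelling.

1. Check the sample sheet against the plate map, index layout, tube labels and any bench photos. If it's a clerical error, correct it and rerun the analysis.

2. Compare both maternal references with any independent genotypes from those trees. If you have none, take a fresh leaf or bud from each tagged tree and type a few microsatellites or SNPs that distinguish them. If the references are reversed, relabel the mothers and leave the embryos alone.

3. If the mothers are right, type leftover fruit flesh or stalks from each bag, since these are maternal tissue. If bag 7 matches tree 8, the bags were swapped, and cytometry results from those bags need reassigning too.

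4. If the bags are also right, the swap happened during dissection, extraction or library preparation, so reassign the two embryo rows. Typing one or two stored embryo extracts per row will narrow down when, if you need to know.

While you're there, compare every sample on that plate with all the mothers, and confirm that any blanks are where they should be. Then rescore the 24 embryos with your usual clonal threshold, keeping the raw files unchanged and logging the correction. You shouldn't need new libraries.

If you can't trace the swap, both families still support apomixis. Report them as reassigned by genotype, and leave them out only where the individual tree's identity matters.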